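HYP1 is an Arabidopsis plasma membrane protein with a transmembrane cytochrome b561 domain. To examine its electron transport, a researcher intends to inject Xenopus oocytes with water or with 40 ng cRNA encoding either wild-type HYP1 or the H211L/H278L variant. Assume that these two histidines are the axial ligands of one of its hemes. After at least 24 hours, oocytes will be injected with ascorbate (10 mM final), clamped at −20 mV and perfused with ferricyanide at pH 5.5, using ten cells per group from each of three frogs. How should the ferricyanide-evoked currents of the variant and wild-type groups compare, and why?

It helps to follow an electron through your experiment. It starts on injected ascorbate, enters the heme on the cytosolic side, crosses to the outer heme and ends on ferricyanide, which cannot readily enter the cell. Each electron exported registers as inward current. At 10 mM, the ascorbate pool is ample for brief recordings, and any lost to oxidation or other cytosolic reactions should be similar between groups.

Could electrons get out another way? Leaked ascorbate can reduce ferricyanide in the bath, but that reaction moves no charge across the membrane. Endogenous oocyte reductases could contribute, but they would have to rival overexpressed HYP1 to hide the difference. That is unlikely, and your water-injected cells measure their contribution.

In the variant, leucine cannot coordinate iron, so replacing both axial histidines should eliminate that heme. The two hemes work in series, and the remaining one is too far from the opposite face to sustain useful transfer. The electrons therefore stay on the cytosolic side, whichever heme is lost.

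The protein could also be lost along the way. Heme binding helps these helical bundles fold, so the variant might be degraded or retained in the endoplasmic reticulum. That is plausible, but it would also reduce the current, so it leaves the prediction intact and only limits what you can claim about the cause.

You should see clear, reversible inward currents with wild-type HYP1 and little or none with H211L/H278L, which should resemble the water-injected controls, because the transmembrane electron relay needs both hemes. To attribute the loss specifically to failed transfer in a correctly delivered protein, show comparable surface expression by biotinylation or imaging of a tagged version.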